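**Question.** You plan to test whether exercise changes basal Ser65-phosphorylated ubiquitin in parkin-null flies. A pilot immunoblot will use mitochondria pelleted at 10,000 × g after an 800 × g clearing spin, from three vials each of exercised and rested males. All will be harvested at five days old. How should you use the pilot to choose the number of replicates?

**Model answer.** Age is the obvious worry, since this signal rises as flies grow older, but the groups are matched.

More serious is that the pilot measures a selected portion to represent the whole. If the target separates unexpectedly, every replicate repeats the same loss. In milk analysis, for example, an acetone wash intended to remove fat can strip fluorinated pollutants from amine-coated particles, leaving little in the fraction analysed.

Here the spins do the selecting. The mark lies on swollen, disrupted mitochondria that probably fail to follow healthy ones, and the final pellet shows little of the accumulation. Any exercise effect is liable to look too small, prompting an inflated sample size or an abandoned project.

The pilot should therefore be run on whole-animal detergent lysates. Bead-beat 5–20 flies per vial in 180 µL of cold RIPA with protease and phosphatase inhibitors, before any centrifugation. Clear, load 30 µg and normalise to total protein. Then calculate replicates from the variation between these independent lysates and the smallest change worth detecting.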